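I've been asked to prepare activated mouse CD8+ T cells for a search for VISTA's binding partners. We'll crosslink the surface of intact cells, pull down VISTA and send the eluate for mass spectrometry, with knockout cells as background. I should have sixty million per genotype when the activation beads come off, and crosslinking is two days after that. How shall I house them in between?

My instinct is to maximise growth, but cell number is only a proxy for what I'm harvesting. When a culture is optimised for yield, the amount of a particular protein on each cell is free to fall, and a bigger pellet can contain less of it.

That would happen if I spread these into flasks at the usual 0.5–1 × 10⁶/mL. I'd have healthy cells with little bait on their surface. Both eluates might look alike, and we'd conclude that VISTA has no surface partners, or that activation removes it.

The fact I need is an unexplained one: these blasts lose surface VISTA within a day below about 3 × 10⁶/mL, yet keep it for three days or more when dense. So sixty million live cells get 20 mL at most. That's a hundred 200 µL wells, which is tedious but manageable. If I use a larger vessel, I'll also match about 2 × 10⁶ cells/cm² and pilot it, since scaling is an extrapolation. I'll feed by swapping part of the medium, check viability, and stain an aliquot against the knockout just before committing the batch to crosslinker.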